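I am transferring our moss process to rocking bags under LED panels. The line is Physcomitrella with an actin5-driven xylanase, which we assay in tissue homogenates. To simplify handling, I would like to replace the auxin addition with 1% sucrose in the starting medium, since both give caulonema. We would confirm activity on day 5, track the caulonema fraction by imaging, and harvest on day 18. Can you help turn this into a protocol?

That substitution could leave you with well-differentiated moss and hardly any xylanase. Auxin can increase actin5-driven production, whereas 1% sucrose can erase it by day 18. Imaging cannot reveal enzyme content, and day 5 may precede the loss. Glucose carries the same risk.

Fill the bags with sugar-free Knop containing microelements and 1 g/L MES (pH 5.5), and inoculate near 100 mg dry weight per litre. Keep the LEDs on your normal schedule. Assign at least three bags each to no hormone, 10 µM 1-naphthaleneacetic acid on day 3, and the same dose on day 6.

Every two or three days through day 18, measure tissue activity, biomass and nitrate. Select the treatment and harvest date that maximise units per fresh gram multiplied by fresh grams recovered. The peak may come well before day 18, so assay promptly if nitrate runs out or the liquid browns.

Sugar's effect is established for only one line and protein. To check yours, follow extra sucrose bags alongside the sugar-free ones to the end.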